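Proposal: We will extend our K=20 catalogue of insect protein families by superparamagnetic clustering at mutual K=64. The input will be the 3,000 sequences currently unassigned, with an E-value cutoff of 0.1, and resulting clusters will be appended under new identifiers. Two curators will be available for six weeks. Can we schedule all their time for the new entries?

Review: Enlarging a neighbourhood to gain coverage normally makes me ask about the items already placed. If they take part, they receive extra links and their assignments can suffer, probably through blurred group boundaries. Reclustering a complete protein set at much higher K can thus create more errors among old members than among newcomers, and curation of the additions alone would miss them.

That requires the old members to be in the graph. This input consists entirely of unassigned sequences, and the output is appended. No catalogued protein can gain an edge or change cluster, so any added error must belong to a new entry. I support the schedule as proposed. Run the single K=64 job and devote all six weeks to the clusters it produces.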